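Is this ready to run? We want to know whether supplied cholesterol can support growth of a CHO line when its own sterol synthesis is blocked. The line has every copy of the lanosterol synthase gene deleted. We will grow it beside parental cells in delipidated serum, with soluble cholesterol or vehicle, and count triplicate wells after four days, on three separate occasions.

With any add-back, I ask whether the supplement could switch the blocked pathway on again, since recovery would then say little about what the supplement itself provides. That is a real difficulty in activated human T cells treated with 25-hydroxycholesterol, where soluble cholesterol revives expression of the repressed synthesis genes.

It requires a block that can be lifted, though, and yours is a missing gene. Whatever cholesterol does to transcription, these cells cannot make lanosterol or the cholesterol derived from it.

So yes, run it as written. If the deleted line stalls with vehicle and grows with cholesterol, you can conclude that the supplied sterol substitutes for its own production.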